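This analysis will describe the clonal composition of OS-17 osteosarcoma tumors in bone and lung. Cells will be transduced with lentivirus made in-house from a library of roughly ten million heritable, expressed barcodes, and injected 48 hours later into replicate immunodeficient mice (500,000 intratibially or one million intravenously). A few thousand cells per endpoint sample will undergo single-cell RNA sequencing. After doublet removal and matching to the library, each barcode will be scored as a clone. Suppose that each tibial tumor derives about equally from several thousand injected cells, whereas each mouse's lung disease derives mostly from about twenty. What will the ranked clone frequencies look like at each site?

Let's start with what we sample. If we draw roughly 3,000 barcoded cells from 3,000 equal tibial founders, we expect one cell per founder. Many founders will be missed, and most of those detected will appear once or twice. Drawing the same number from twenty lung founders gives us roughly 150 cells each.

Could an overrepresented barcode make unrelated cells look like one clone? Libraries are uneven, but to mimic a 5% lung clone, a tag would need roughly 500,000 times the average abundance in a ten-million-member library. Ordinary skew falls far short, and 48 hours allows only a division or two. We might merge a few tibial founders, which barely changes the curve.

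We should also consider multiple integrations, which could give one founder several barcodes. That would modestly inflate clone counts without erasing a hundredfold contrast, and we can merge tags that consistently share cells.

So we expect a low, nearly flat tibial curve with a long tail of singletons, its top clones reaching only a few tenths of a percent. Each lung curve should show roughly twenty large clones, averaging up to about 5% each, followed by a steep drop to rare barcodes. The dominant barcodes should mostly differ between mice.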